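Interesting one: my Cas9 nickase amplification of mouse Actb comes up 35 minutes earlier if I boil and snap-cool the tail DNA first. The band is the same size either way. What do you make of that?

Most likely, opening the duplex is your slow step. Boiling lets the primers bind without Cas9, giving the same product sooner. It could also be inactivating leftover proteinase K or reducing viscosity.

Run boiled and unboiled DNA with and without Cas9, plus a no-template control.

- If boiled DNA is equally fast without Cas9, you've bypassed it. That's fine for simple detection, but you lose the guides' specificity, so sequence the band because Actb has pseudogenes.
- If both still need Cas9, suspect the prep. Column-cleaned, unboiled DNA should then close the gap.

To speed things up without boiling, preincubate the DNA with the loaded nickases for 20 to 30 minutes at 37 °C. If that doesn't help, check each guide's nicking and replace the weaker one. Also check that each primer's 3′ overhang beyond the flap has its own Tm above 50 °C, since bound Cas9 probably stops first-round copies short of the flap sequence.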